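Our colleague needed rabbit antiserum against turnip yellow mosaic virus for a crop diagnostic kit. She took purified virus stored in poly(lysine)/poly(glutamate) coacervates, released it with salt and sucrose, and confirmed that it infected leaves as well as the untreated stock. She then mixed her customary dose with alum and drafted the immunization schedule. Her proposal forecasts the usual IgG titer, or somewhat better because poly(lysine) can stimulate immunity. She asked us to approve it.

The forecast should be changed to lower IgG than untreated virus would give. The polypeptides remain in her preparation, where they may hide antibody epitopes or occupy the alum. Infecting a leaf rules out neither possibility, and she should not count on an adjuvant bonus.

Before committing the production rabbits, she should run an unheated pilot with matched antigen and alum doses. It should compare untreated virus in buffer, in release solution, and in release solution with polypeptides against the recovered virus, alongside a polypeptide-only control. This also tests whether the salt and sugar contribute. She should titrate sera on native virus and accept the stored material only if the lower confidence bound of the recovered-to-untreated geometric mean ratio clears a preset margin.

Meanwhile, weaker antibody binding in solution would point toward masking, and poorer alum adsorption toward competition. Removing the polymers might help, but would need confirmation by immunization. The evidence is thin and comes from a different virus, so her pilot must establish whether there is a loss and how large it is.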